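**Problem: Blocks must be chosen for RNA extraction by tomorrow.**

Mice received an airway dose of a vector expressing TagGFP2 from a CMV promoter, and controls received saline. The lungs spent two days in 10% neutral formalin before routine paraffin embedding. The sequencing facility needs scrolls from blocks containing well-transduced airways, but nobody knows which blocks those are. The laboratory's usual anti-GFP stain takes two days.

**Solution:** Look for TagGFP2's own fluorescence today, which takes about an hour. Processing dims the protein, but a heavily loaded cell can stand out with only a fraction left. Starting with antibodies costs you the deadline, and heat retrieval may erase the surviving signal.

1. Cut 5 μm sections from each candidate and a saline control. Reserve adjacent sections.
2. Warm the slides at about 60°C just until the wax melts.
3. Clear them in two 3-minute changes of xylene.
4. Pass them through 95% ethanol, 75% ethanol and distilled water, for about 3 minutes each.
5. Coverslip in aqueous antifade medium with DAPI, omitting retrieval, blocking and antibodies.
6. Locate airways by DAPI on a widefield microscope, then promptly photograph them through FITC filters.
7. Expose just below saturation in the brightest cells, and image the control identically.
8. Accept signal that follows cell outlines and clearly exceeds that in control airways. Objects bright in both green and red are probably autofluorescent.

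Shortlist the blocks with convincing airway signal. Mark dark or doubtful blocks as unresolved, and immunostain their reserved sections before calling them negative. Selection by direct imaging favors bright cells, so staining is also needed if weakly expressing cells matter to the sequencing question.

**Limits:** The evidence is qualitative and covers strongly expressed TagGFP2 and mScarlet in mouse lung. Laboratories get mixed results with other reporters and tissues, and even abundant protein can go dark. Longer fixation or higher background may also make antibodies necessary. Check your own processing by starting an immunostain on the section adjacent to a directly imaged, known positive. Agreement in distribution supports your selection, while many extra stained cells mean that you may have passed over useful blocks.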